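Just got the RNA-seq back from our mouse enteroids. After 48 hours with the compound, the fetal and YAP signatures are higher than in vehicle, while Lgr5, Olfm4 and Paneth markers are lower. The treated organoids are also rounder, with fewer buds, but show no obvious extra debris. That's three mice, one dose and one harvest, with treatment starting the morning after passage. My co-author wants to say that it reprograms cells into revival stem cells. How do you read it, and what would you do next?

I read this as a shift towards a fetal-like, YAP-associated regenerative state, but "reprograms into revival stem cells" goes beyond the data. Bulk RNA-seq can't distinguish cells converting from existing cells expanding, and it doesn't show stem cell function. Because dosing fell within the roughly three days after passage when YAP is already active, my best bet is that the compound prolongs the normal repair response and delays budding, which would also lower Lgr5 and Paneth markers. Sublethal stress is possible too, even without debris.

I'd first treat freshly passaged and established day-four organoids side by side, with three doses, sampling at 6, 24 and 48 hours. Include a pretreatment sample, age-matched vehicles, and PGE2 as a positive control. A rise above starting levels in budded organoids supports induction, whereas merely preventing the decline after passage supports maintenance. A compound that only sustains YAP may do nothing on day four even though PGE2 still works, so that result wouldn't contradict your RNA-seq. Stain for Clu, Sca1, nuclear YAP, EdU and cleaved caspase-3, and check your existing data for p53 and stress signatures.

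Then wash the compound out and replate equal numbers of live Sca1-positive and negative cells, looking for organoid formation and the return of buds, Lgr5 and Paneth cells. Claiming conversion would need lineage tracing, such as labelling Lgr5 cells before treatment and Clu cells before washout.

For now, I'd write that the compound, added the day after passage, "promotes a fetal-like transcriptional programme with increased YAP target expression and reduced adult stem and Paneth cell markers."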